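The standard blocker cocktail for mouse retina is meant to silence rod and cone signals, so that other light responses can be studied. I read that the pathway reporting darkness can partly survive, probably through one poorly blocked receptor type. Its output is then easily assigned to the pigment melanopsin.

Mutant ORAI calcium channels set a similar trap. Calcium entry looks abolished, but oscillations persist, probably on a tiny residual flow, whereas deleting all three channel types ends them. Both times, the supposedly excluded cause seems to be still at work.

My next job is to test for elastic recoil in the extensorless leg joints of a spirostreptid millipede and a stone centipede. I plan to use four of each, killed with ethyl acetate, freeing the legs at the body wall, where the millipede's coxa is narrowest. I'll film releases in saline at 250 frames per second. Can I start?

Not yet, because I too am naming a mechanism by exclusion, and an incomplete exclusion flatters whichever explanation is left. Detachment is my cocktail, and hemolymph behind that narrow opening is my unblocked pathway. Bending probably pressurizes it enough to straighten the millipede's leg. Both species would recoil quickly, and I would wrongly give them the same spring.

I have no extra blocker to add, so I need the counterpart of deletion, a joint that cannot hold fluid. After filming each whole leg, I'll remove the coxa and retest, then sever both segments around one joint at their midpoints and test again. I expect the millipede to slow to several seconds and then fail to extend. The centipede should stay fast until I cut the ventral membrane, sparing the dorsal hinge. I'll score only recoil in open joints as elastic.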